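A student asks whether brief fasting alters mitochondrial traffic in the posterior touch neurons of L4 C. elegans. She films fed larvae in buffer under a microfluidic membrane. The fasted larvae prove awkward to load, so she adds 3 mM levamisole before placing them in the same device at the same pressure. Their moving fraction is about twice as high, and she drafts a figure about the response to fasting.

Her figure would attribute to fasting what levamisole alone could cause.

**Why is sharing a device insufficient?** The drug roughly doubles the moving fraction with or without a membrane, and only the fasted worms received it.

**Would slower anterograde movement rule out that explanation?** No. Levamisole also lowers anterograde speed, so it biases the two measures in opposite directions.

**What should she do?** She should repeat both diets drug-free, comparing per-animal fractions and speeds separately. Because evidence on the drug is limited, adding fed worms with levamisole would check its effect locally.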